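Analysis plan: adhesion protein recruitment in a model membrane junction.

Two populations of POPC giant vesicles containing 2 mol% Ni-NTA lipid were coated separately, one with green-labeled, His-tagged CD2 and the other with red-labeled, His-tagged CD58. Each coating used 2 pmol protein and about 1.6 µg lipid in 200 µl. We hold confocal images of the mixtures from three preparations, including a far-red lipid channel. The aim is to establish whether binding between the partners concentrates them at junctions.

Measure enrichment at junctions between green and red vesicles, and interpret an excess over membrane overlap as CD2–CD58 binding. That interpretation would be unsafe with a protein that joins vesicles unaided, as refolded, labeled class I peptide-MHC and PD-L1 can. The coats here are CD2 and CD58, neither of which has shown that behavior on this membrane at this loading. No allowance for self-binding is needed.

For each pair in focus, trace the junction and a free arc on both vesicles. Subtract background from the mean intensities, then calculate R = I(contact) / [I(free A) + I(free B)] separately in each channel. In a protein channel, the partner vesicle should contribute little to the denominator. Membranes that merely lie against each other give R = 1.

Confirm that the lipid ratio is close to 1. Average the protein ratios within each preparation, and report the three means and their spread. Values consistently above 1 will be reported as recruitment through CD2–CD58 binding.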